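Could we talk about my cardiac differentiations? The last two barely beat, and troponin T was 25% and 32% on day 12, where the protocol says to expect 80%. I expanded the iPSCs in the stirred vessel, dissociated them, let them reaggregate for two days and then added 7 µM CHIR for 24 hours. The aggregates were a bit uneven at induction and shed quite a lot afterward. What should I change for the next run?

I'd first get the aggregates to a uniform size, then titrate CHIR on them. The effective dose depends on size and cell density, so 7 µM can injure small aggregates while inducing large ones poorly. Some shedding is normal, but heavy shedding with low troponin T fits that mismatch.

1. Standardize reaggregation. Seed a clean single-cell suspension at about 0.5 million cells/mL with 10 µM Y-27632 for the first day. Measure about 50 aggregates before induction, aiming for your protocol's size or roughly 100 to 200 µm, and strain out large ones. Count a dissociated sample so that you induce at a consistent density.
2. Find your line's CHIR dose. Split one batch into shaken low-attachment six-well plates and test 4, 5, 6, 7 and 9 µM for exactly 24 hours, in duplicate, using a fresh aliquot. Disintegration suggests too much, while intact aggregates with little mesoderm suggest too little.
3. Check the starting cells. Harvest the vessel while they are still growing quickly, with aggregates under about 300 µm. Look for at least 90% viability and 90% OCT4 and TRA-1-60 positivity, since overgrown cultures differentiate poorly.
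4. Confirm the following steps. Wnt inhibition, such as 5 µM IWP2 for 48 hours, usually starts 48 to 72 hours after adding CHIR, although some suspension protocols start at 24. If you use RPMI/B27, make sure it is insulin-free at this stage, because insulin suppresses cardiac specification.

Run a monolayer differentiation from the same harvest alongside, plus one from plate-maintained cells if you have them. If both work and the aggregates fail, concentrate on aggregation and dosing. If only the plate-maintained cells work, the expansion is responsible. Brachyury staining around day 2 gives an early readout, and most cells should be positive.

If mesoderm looks good but troponin T stays low, vary the inhibitor timing next. If everything fails, thaw an earlier, genetically checked vial. I'd return to full scale once a condition exceeds about 70% twice.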